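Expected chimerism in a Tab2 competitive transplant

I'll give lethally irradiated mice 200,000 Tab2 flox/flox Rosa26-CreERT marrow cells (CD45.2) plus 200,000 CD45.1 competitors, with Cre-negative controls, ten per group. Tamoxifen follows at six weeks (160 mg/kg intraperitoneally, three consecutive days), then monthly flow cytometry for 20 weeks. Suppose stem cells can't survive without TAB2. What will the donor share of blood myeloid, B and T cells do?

The straightforward expectation is a large, lasting fall in all three lineages. Both groups should be near 50% donor before tamoxifen, and the Cre-negative controls should stay around there. Once the deleted stem cells die, each donor lineage will decline as its existing cells and progenitors run out.

The thing that might undo this is incomplete deletion. Some stem cells will probably keep an intact Tab2 allele, and in a mouse with only floxed marrow they could expand to refill the blood and hide the requirement. Here, though, they share the marrow with a full complement of wild-type competitors. Escapers have no advantage over those cells, so both expand in proportion to fill the vacant space. Starting from equal numbers, 90% deletion leaves 5 donor stem cells for every 50 competitors, or about 9% donor. Even 80% deletion leaves only about 17%. Hiding the effect would require most stem cells to escape, which is unlikely with Rosa26-CreERT and three doses of this size. Escape therefore sets the level at which the decline stops, without driving a rebound.

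Myeloid cells will fall first, because neutrophils last only days. Expect a clear drop at the first monthly bleed and a low plateau by roughly 8 to 12 weeks. B cells will follow over a few months as the mature pool turns over. T cells should fall most slowly, since they are long-lived and maintain themselves in the periphery, and they may still be declining at 20 weeks. Either lymphoid lineage would drop sooner if its mature cells also need TAB2.

The straightforward expectation holds. The donor share will fall well below controls and stay down, myeloid first, then B, then T, with myeloid cells settling at roughly 10% or less if deletion is efficient.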